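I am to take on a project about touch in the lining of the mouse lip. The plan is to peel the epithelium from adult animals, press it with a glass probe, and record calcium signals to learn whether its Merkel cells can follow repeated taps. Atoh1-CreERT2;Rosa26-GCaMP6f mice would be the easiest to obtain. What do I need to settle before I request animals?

I should request VGLUT3-Cre;Rosa26-GCaMP6f as my starting point. In adult hard palate and gingiva, the Atoh1 cross mostly labels non-Merkel cells, and those can respond to pressure too, so a flashing patch could fool me. Whether lip behaves the same way is unsettled. I'll therefore stain lip whole mounts for GFP and the Merkel marker keratin 8, remembering that VGLUT3-Cre also labels afferents. If about 90% of labeled cells carry the marker, I'll measure tap responses one cell body at a time. Otherwise, I'll count only responders individually confirmed by staining.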